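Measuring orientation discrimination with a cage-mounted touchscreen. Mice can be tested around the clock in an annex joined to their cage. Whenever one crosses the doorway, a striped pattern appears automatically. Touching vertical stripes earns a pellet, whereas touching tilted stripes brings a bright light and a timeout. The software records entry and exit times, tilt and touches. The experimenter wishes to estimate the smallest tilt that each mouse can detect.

Begin by deciding which entries count as trials. Draw histograms of time spent in the annex on vertical presentations, with and without touches. A narrow early peak containing almost no touches probably represents mice that never came to feed. Place a cutoff at its upper edge before calculating performance, and discard all shorter entries, regardless of pattern or response. Longer entries without touches remain.

Left in, passing visits look like decisions to withhold. They push withholding rates for both patterns toward one, so vision appears worse than it is.

For each mouse and tilt, estimate withholding as (entries without touches + 0.5)/(entries + 1). Call this H for tilted stripes and F for vertical stripes shown on the same days. The threshold is the tilt at which d′ = z(H) − z(F) reaches 1, where z is the inverse normal cumulative distribution.

A mouse may also leave quickly because it recognised the tilt, so present thresholds with and without exclusion. Omit the filter when there is no distinct early peak or when animals deliberately start each trial.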